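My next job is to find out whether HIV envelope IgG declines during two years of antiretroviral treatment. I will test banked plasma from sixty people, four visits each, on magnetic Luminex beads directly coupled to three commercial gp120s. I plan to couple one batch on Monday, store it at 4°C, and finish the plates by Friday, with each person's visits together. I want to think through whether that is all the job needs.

Each reading arises when plasma antibody binds the antigen on a bead and a fluorescent detection reagent binds that antibody. The brightness therefore depends on the coated bead as well as the plasma, and I need the beads to behave alike from my first plate to my last.

That can fail when a coupled batch is refrigerated for weeks. Some HIV antigens then read higher and others lower, with biotinylated ones on avidin especially changeable. For a long run with those or with unfamiliar proteins, I would split the batch and see whether single-use frozen aliquots held up better.

My antigens, though, are commercial gp120s, which are robust and can last up to two months at 4°C. I need four days. The two years describe when the plasma was collected and have no bearing on the age of the beads. Each person's visits will also meet the same beads in the same run. A storage comparison would finish weeks after the job and change nothing, so the ordinary procedure is right.

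1. On Monday I'll couple and wash the beads, then block and suspend them in PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. I'll count them and put the stock in the refrigerator, protected from light.
3. Each morning I'll resuspend the stock thoroughly and take only what that day's plates require.
4. I'll thaw and dilute plasma on the day of use, running all four visits from a person in duplicate on one plate.
5. Every plate will carry blanks and a dilution series of freshly thawed control, which I'll check for each gp120 against our normal acceptance range.
6. I'll subtract background and compare visits within each person at a dilution that falls in the assay's working range.

I am keeping the beads at 4°C and starting on Monday as planned.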